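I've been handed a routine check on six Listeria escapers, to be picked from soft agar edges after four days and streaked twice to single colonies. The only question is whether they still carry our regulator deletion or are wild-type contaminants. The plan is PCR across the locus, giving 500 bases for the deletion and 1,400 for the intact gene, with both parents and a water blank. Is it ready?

Mixed colonies would be the obvious worry, but two rounds of streaking should deal with them. I do notice that these clones come from a selection that can improve normal cells as well as rescue defective ones. They may well share mutations that just help them spread. If I were naming suppressors by recurrence, that could fool me, and I'd need genomes from similarly selected wild type.

But I'm only asking which strain they came from. An adaptation elsewhere in the genome cannot put 900 deleted bases back, so the band answers my question whatever else the agar has selected. I'll run the PCR as written and keep the clones that give only the short product.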